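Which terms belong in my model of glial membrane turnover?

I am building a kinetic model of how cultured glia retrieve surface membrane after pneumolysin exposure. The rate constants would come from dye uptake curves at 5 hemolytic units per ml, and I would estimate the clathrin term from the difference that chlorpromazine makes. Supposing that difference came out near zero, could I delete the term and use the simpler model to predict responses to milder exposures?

No, because you would be deleting it for the very exposures at which the drug works. Chlorpromazine cuts pneumolysin-induced endocytosis in glia when there is little toxin. With more toxin, it raises cytotoxicity and the inhibition disappears. A difference near zero under those conditions does not measure the clathrin rate, and every prediction would inherit the mistake.

Collect your fitting data at about 1 hemolytic unit per ml. Include vehicle, drug-only, toxin-only and combined cultures, and check that the drug suppresses transferrin uptake. For each condition, calculate propidium iodide-positive cells over total cells within the period you will fit. The important comparison is the combination against each agent separately.

Scale the curves to their initial values and then to their toxin-free partners, using drug-only cultures for the combination. That scaling cannot subtract injury caused jointly, so if the combination is leakier, collect uptake and damage again with less toxin. Fit the clathrin term where the drug lowers uptake without adding injury, and apply that estimate only to that dose.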